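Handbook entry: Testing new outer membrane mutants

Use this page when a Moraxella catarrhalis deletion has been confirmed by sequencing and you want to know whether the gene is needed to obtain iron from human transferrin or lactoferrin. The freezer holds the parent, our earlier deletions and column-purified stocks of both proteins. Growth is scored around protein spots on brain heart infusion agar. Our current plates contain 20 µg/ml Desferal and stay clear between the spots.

Cells can grow on transferrin without its receptor even when the surrounding agar stays clear. Released iron is the likely, though unmeasured, cause, and size-exclusion purification does not prevent it.

1. Pour plates with 10, 20, 30, 40 and 50 µg/ml Desferal, since thresholds may shift with strain, medium and protein dose.
2. Spread 100 µl of log-phase parent, tbpA-null and lbpA-null cultures at OD600 0.05 on separate plates. The nulls expose growth that bypasses each receptor.
3. Spot 5 µl of each iron-loaded protein at 50 mg/ml, with buffer and non-host transferrin as negative controls.
4. Accept only concentrations where the matching null fails and the parent grows strongly. This step matters most. Expect roughly 30–50 µg/ml for transferrin and 20–50 for lactoferrin, which binds iron more tightly.
5. Test the new mutant on both proteins at both ends of each range, alongside the nulls, because high chelator can make an accessory gene look essential.
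6. Suspect an indirect role if it is impaired on both proteins or grows weakly where the null fails. Confirm with complementation and double mutants.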